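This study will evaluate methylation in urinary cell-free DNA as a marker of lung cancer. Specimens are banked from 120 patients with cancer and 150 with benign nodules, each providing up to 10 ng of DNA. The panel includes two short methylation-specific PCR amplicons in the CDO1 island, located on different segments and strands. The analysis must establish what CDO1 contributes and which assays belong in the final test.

Both assays will be run on every specimen. Choosing the better one alone could sacrifice many detections, because scarce, fragmented DNA often supplies a tumor template to only one assay.

**Forecast.** For individual positive counts a and b among N cases, we will compute the independence expectation, U = a + b − ab/N. The forecast will be M + 0.7(U − M), with M the larger count. This modest discount reflects shared shedding. Benign controls will receive the same calculation, since specificity is expected to fall.

**Scoring.** Amplification in either assay will make CDO1 positive. It will enter the panel once, using the stronger signal.

**Calibration.** The factor 0.7 has limited support, all from prostate cancer, and a given pair may be nearly redundant or fully independent. We will therefore estimate it as (C − M)/(U − M), where C is the observed combined count, and bootstrap patients for an interval.

**Decision.** The second assay will be retained if its additional cancers justify its additional false positives. The panel cutoff will then be rechecked against the target specificity.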